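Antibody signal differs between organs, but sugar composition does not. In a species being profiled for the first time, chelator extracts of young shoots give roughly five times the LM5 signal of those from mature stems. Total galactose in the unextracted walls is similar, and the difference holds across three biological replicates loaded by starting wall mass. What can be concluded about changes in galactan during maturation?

Young shoots yield more chelator-extractable LM5 epitope per unit of wall than mature stems. That does not yet show that total galactan falls during maturation. LM5 detects only one type of galactan, whereas wall galactose also comes from arabinogalactan proteins, xyloglucan and galactomannans.

Three explanations deserve testing:

- Galactan may become harder to extract. Follow the chelator with 50 mM sodium carbonate and 4 M alkali, then probe the neutralised fractions. Recovery of the missing signal would support tighter binding in mature walls.
- Galactan may make up less of the wall, through turnover or dilution by secondary walls, while other polymers supply the galactose. Digest whole walls with endo-1,4-beta-galactanase and quantify the products, or use linkage analysis, which depends less on enzyme access.
- The same amount may be detected differently. LM5 recognises the non-reducing ends of galactan chains, so chain number and length matter, as does adhesion to the plate or membrane. Compare the signal with galactose measured in the extracts themselves.

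Do the sequential extraction first, with dilution series, since fivefold in signal need not mean fivefold in epitope.

Shoots and stems also differ in tissue composition, especially if the shoots include leaves. To attribute the difference to maturation, compare successive internodes and label sections with LM5, with and without pectate lyase pretreatment to reveal masked epitopes.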